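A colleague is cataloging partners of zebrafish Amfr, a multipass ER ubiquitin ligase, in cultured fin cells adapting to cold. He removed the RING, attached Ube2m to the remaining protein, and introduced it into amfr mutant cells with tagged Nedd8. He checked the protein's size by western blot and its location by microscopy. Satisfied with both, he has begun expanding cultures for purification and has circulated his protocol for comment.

The protocol is missing a test of whether the fusion labels anything. Size and location cannot answer that. With the membrane region retained, this kind of fusion can be present but almost silent, and a sparse protein list could be misread as biology.

He should pause the expansion and make two more Ube2m fusions, one with CUE alone and one running from CUE through G2BR. These look too stripped down to work, but such cytosolic pieces can modify even a membrane-anchored substrate.

All three should be compared with unfused Amfr in the mutant cells. A construct earns a large preparation only if it increases total tagged Nedd8 conjugates and modifies a benchmark, for which the fish counterpart of FAF2 is a reasonable candidate. The guidance comes from mammalian AMFR alone, so those blots must settle the choice in fish.

The eventual screen should include free Ube2m and a binding-defective CUE, because CUE may collect other ligases' substrates. Hits need confirmation with intact Amfr, and targets recognized inside the membrane may be missed.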